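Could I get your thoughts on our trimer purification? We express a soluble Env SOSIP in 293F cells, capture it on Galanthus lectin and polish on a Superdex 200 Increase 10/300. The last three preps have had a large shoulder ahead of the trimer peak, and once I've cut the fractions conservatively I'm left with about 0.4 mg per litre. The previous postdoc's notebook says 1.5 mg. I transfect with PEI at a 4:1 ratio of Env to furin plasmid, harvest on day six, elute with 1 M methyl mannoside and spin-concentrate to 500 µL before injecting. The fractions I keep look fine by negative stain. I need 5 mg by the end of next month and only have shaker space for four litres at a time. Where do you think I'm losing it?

My best bet is that you're losing trimer to aggregation during spin concentration, with the conservative cut costing you more. Lectin also captures misfolded Env, though, so the shoulder could be coming from the cells.

To tell these apart, inject 500 µL of unconcentrated eluate and compare it with the same material after concentration, or run both on blue native PAGE. Compare the total peak area with the old traces too, since a smaller total points to expression or capture.

If the shoulder grows on concentration, dialyse out the sugar first into Tris with 500 mM NaCl, then spin in five-minute bursts, mixing between them. Stay around 1 to 2 mg/mL and make several injections, or load up to 5 mL on a HiLoad 16/600 Superdex 200.

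If it's there beforehand, suspect the culture. Thaw fresh cells, transfect at about a million per mL with over 95% viability, and harvest on day five if viability is falling below 70 to 80%. Your 4:1 ratio is standard, but check on a reducing gel that gp140 is fully converted to gp120, and remake the furin plasmid if it isn't. Disulfide-linked oligomers on a non-reducing gel would also point to the cells.

Tired columns are the other candidate. Pass the lectin flow-through over fresh resin to see what you're missing, and run SEC standards. If those peaks are distorted, clean the Superdex and change its top filter.

Should the shoulder persist, switch to PGT145 affinity capture, provided your strain binds it. Elute with 3 M magnesium chloride and exchange the buffer promptly. It selects well-folded trimer, so you can usually cut more generously.

Even at today's yield, four litres gives 1.6 mg, so four staggered runs would cover you. Start the next one now, and save the overlap fractions between shoulder and trimer, because pooling and rerunning them often recovers useful material.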